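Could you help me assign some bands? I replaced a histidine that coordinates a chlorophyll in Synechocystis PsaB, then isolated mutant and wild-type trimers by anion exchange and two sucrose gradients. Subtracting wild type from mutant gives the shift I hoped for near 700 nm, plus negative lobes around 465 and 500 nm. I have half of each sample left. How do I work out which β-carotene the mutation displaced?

First establish that one was displaced. Your wild type may simply have retained more loose carotenoid, which would produce those lobes even after two gradients.

Dilute both leftovers twofold in sucrose-free buffer and spin them together through fresh 10–30% sucrose gradients, keeping dodecyl maltoside at a gentle 0.05%. Rescan the trimers, normalize to equal 550–750 nm areas, and plot the new subtraction over the old one.

Lobes that disappear while the 700 nm shift holds were carryover. If they merely weaken, spin again. Pursue a binding site only if they keep their shape and size.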